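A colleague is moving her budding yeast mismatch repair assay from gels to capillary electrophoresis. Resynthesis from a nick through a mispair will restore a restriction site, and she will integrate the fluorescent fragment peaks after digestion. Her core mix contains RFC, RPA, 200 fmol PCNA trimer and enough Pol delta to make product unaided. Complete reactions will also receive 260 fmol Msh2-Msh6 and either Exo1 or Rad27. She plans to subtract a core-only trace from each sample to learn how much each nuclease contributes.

The blank needs attention before she starts. Pol delta restores the site without a nuclease by displacing the nicked strand, but a slight molar excess of Msh2-Msh6 over PCNA nearly abolishes that product, and her ratio is 1.3. Adding either nuclease brings product back. She risks subtracting a background that her complete reactions no longer have, and so understating both enzymes.

Strong suppression requires the Msh6-PCNA interaction and does not require mispair binding. My own guess is that Msh2-Msh6 leaves too little PCNA free for the polymerase. I would have her proceed as follows.

1. Run three nuclease-free reactions: core alone, core with Msh2-Msh6, and core with Msh2-Msh6 plus PCNA in clear molar excess over it. Product that appears, vanishes and returns confirms suppression.

2. If she sees that pattern, first try the Msh2-Msh6 reaction without nuclease, at her usual PCNA concentration, as the baseline.

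3. If she wants to relieve suppression, raise PCNA or lower Msh2-Msh6, allowing for some inhibition even at about 0.4 Msh2-Msh6 per trimer.

4. Compare core alone, with Msh2-Msh6, with nuclease, and with both. Use about 1 fmol Exo1 or 5 pmol Rad27 per 10 µL. Expect displacement product from the core, almost nothing with Msh2-Msh6, and mature product with both additions.

5. Report total cut DNA and mature product separately. On a gel, a flap slows the fragment carrying it while the other runs normally. She should check that her capillary conditions preserve and resolve this difference.

6. Test recognition by substituting Msh2-Msh6-F337A, which cannot bind mispairs and gives no repair in the complete Rad27 reaction. Normal peaks alone prove too little, since Rad27 without Msh2-Msh6 can give flap-free product and can outyield the complete reaction.

I would give the first instrument run to the three nuclease-free reactions and choose the blank from those traces.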